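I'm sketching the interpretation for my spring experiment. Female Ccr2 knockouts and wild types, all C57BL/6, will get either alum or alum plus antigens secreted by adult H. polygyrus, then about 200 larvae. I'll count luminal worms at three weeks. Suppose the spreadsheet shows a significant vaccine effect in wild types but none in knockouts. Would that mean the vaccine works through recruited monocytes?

I need to establish who survives to three weeks before reading anything into those counts. With this challenge, alum-only knockouts bleed into the intestine and die or need culling on days 7–9. Vaccinated knockouts survive and empty the lumen of worms. A nonsignificant effect could therefore just mean that almost no knockout controls were left, and any stragglers might have atypical burdens. It wouldn't show that the vaccine needs monocytes, and I'd have no baseline for an interaction test.

So I'll start with a handful of knockouts on each treatment, caged with wild-type littermates and given my intended dose. I'll set humane endpoints and follow them through day 14, with the closest checks from day 6 to day 10. If I add clodronate as a second approach, I'll need depleted mice without larvae too. Vaccination is no guarantee there, as roughly two in three vaccinated, challenged mice can die with haemorrhage.

Then I'll read the pattern. If only infected deficient mice bleed, I may lose those groups. Sick uninfected mice would implicate the treatment, and sick undepleted wild types would send me back to the dose or colony. If nobody sickens, I can keep four groups, still watching them, since I'll have ruled out only high mortality.

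Assuming only the alum knockouts are vulnerable, my real test is between the two vaccinated genotypes, with alum wild types proving the inoculum was good. Equally empty lumens would mean luminal clearance survives CCR2 loss. I'll look for live worms in the wall as well.

Should I need unvaccinated knockouts, I'd first try taking them and their comparators at day 5 or 6, which tells me about establishment only. For expulsion, I'd pilot fewer larvae across all groups and see whether they survive.

I'll book the pilot now, plan around the vaccinated pair, and put survival next to every count.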